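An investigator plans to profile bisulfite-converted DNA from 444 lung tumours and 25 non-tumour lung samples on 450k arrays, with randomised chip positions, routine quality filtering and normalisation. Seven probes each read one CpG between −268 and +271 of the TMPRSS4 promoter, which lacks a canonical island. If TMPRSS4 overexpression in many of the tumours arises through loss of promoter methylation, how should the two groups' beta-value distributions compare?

Your beta values approximate the methylated fraction of DNA copies at each CpG. Promoters without an island are commonly methylated where the gene is silent, so non-tumour lung should start fairly high, leaving room for a fall.

It is worth asking whether the probes could create that fall themselves. The two 450k probe chemistries have different dynamic ranges, and individual probes can cross-hybridise or overlap polymorphisms. However, you are comparing each probe with itself across randomised, filtered and normalised samples. An artefact would have to track tumour status and shift several probes in the same direction by a substantial amount, which is unlikely. Stromal and immune DNA is a more realistic influence, but it should mainly pull tumour values towards normal, shrinking the difference without reversing it.

You should therefore expect the non-tumour samples to cluster fairly tightly at relatively high beta values, and the tumours to show a lower median and a broader distribution. Some tumours will overlap normal lung, while many form a hypomethylated tail or second mode that stops short of zero. The shift should appear at most of the seven CpGs, though its size will vary, and the least methylated tumours should tend to express the most TMPRSS4.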